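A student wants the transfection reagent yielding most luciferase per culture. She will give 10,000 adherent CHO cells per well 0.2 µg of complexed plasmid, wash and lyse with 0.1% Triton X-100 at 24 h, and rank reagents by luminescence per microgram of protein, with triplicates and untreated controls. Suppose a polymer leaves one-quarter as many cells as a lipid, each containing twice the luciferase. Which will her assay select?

Her assay will select the polymer, although the lipid yields twice as much luciferase per culture.

Suppose the lipid well ends with N cells, each containing L units of luciferase. Its total is NL. The polymer well has N/4 cells containing 2L each, giving NL/2. Because the wash removes dead and detached cells, protein in the lysate roughly tracks the remaining cell number, so the polymer well has about a quarter as much. Half the light divided by a quarter of the protein makes the polymer score about twice as high.

Dividing by protein would be harmless if the reagents left similar numbers of cells. Here the fourfold difference in cell number outweighs the twofold difference in expression per cell, and the ranking reverses. Luminescence per microgram describes how productive the remaining cells are, which is a different quantity from the yield she wants. Triplicates will simply reproduce the reversal, and untreated controls will reveal the cell loss only if she examines the protein values separately.

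She should rank reagents by background-subtracted luminescence per well, using equal lysis volumes and assaying the same fraction of each lysate. Every well began with the same number of cells and amount of plasmid, so those totals are directly comparable. Protein relative to untreated wells can be reported alongside as an indicator of toxicity. On that basis, the lipid wins by about twofold.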